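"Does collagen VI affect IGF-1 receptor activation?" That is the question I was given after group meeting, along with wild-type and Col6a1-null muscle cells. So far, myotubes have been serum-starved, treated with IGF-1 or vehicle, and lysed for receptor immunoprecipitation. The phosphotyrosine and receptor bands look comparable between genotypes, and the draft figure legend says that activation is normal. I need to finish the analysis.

That legend goes further than the blots do. They speak to net phosphorylation across the entire cell, whereas IGF-1 binds only receptors displayed outside. Without collagen VI, the myotubes might display a different fraction of the same total, and an opposite change in activation could cancel it.

The missing piece is the surface pool before ligand arrives. In each repeat I'll reserve untreated myotubes, tag them with a biotin reagent that cannot enter cells, quench it, and run a streptavidin pulldown on the lysate. I'll include an unlabeled dish and a cytosolic marker, and make sure my surface reference protein holds steady.

Within each repeat, I'll take three knockout-to-wild-type ratios: R for phospho/total after vehicle subtraction, S for surface receptor over the reference, and T for input receptor. R × T/S then estimates phosphorylation per surface receptor. Averaging comes last, and the figure gets panels for R, S and that estimate.

If surface fractions match, the correction changes nothing. If they differ, I'll restore Col6a1 and see whether surface abundance and activation both reverse.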